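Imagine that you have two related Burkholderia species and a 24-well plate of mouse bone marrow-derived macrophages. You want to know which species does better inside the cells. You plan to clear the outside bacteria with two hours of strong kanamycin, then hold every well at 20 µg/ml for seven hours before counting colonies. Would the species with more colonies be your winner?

Take the kanamycin away once those two hours are up. Wash thoroughly and feed the cells drug-free medium.

You may object that so little drug hardly kills in medium, and that everybody gets the same amount. Yet in these macrophages it pulls down both species' counts, and the more sensitive one falls further. Two species that multiply similarly without it now look like a winner and a loser. The likely explanation is that macrophages take up the drug.

So plate your supernatants to watch for outside regrowth, and judge the contest on lysates from antibiotic-free wells.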